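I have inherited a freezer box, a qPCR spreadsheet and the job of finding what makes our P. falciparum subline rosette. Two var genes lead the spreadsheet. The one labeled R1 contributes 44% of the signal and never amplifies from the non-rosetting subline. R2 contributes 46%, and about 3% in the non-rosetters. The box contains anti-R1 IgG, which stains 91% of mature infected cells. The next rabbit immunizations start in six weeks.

R1 looks convincing, but what actually rules out R2? Only the assumption that each cell carries one PfEMP1. If these cells carry both, R1 could have been enriched as a passenger and would stain just as widely. R2's 3% could simply come from a small minority of cells in the other subline.

So both go into this round, since missing the adhesin would cost another immunization. I will make both NTS-DBLα domains, with their CIDRs separately. I will measure erythrocyte binding by flow cytometry after an hour on ice at 100 µg/ml, including positive and negative control domains. Then I will compare rosette disruption by each IgG at 0.1–100 µg/ml for an hour at 37°C, against irrelevant IgG.

I will name the variant whose staining, binding and disruption agree. If R1 neither binds nor yields disrupting antibodies, it is probably a passenger.

Dual display rests on very few cultured lines. I will stain both sublines with every antibody and examine any overlap by cross-adsorption and two-color staining before claiming it.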